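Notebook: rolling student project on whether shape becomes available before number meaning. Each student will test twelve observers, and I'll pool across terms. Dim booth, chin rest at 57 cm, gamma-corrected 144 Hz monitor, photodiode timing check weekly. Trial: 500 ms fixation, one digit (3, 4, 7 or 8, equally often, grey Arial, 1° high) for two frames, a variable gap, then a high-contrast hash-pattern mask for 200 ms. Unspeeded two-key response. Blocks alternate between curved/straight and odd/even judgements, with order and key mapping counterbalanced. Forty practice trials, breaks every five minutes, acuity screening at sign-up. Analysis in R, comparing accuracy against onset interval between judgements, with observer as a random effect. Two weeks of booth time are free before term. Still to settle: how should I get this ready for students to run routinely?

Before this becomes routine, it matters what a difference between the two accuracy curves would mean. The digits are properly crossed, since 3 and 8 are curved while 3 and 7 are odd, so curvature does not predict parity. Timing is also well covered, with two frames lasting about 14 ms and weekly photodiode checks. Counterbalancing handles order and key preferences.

The comparison still assumes that the same digits under the same mask give both judgements an equal start. That feels safe because the displays are physically identical and only the instruction changes. But does one mask hide all four digits equally? Their strokes differ, and a hash of straight lines could well conceal 4 and 7 more than 3 and 8. Seeing nothing would then be a clue to answer "straight", while saying nothing about parity. If straight digits were seen on 20% of trials and curved ones on 60%, that strategy would give 80% correct for shape against 70% for parity, with no difference in processing. Pooling terms would only make the false lead more precise.

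The actual imbalance has to be measured, so use the two weeks for a present/absent pilot with this mask. Test about five observers, with half the trials blank and roughly 40 trials per digit at each of five intervals from chance to ceiling. Compare each digit's d′ at the intermediate intervals, adjust individual contrasts, and retest until they are similar. Hand the students those fixed settings for both judgements, along with a short detection block to confirm that the match holds in their observers.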